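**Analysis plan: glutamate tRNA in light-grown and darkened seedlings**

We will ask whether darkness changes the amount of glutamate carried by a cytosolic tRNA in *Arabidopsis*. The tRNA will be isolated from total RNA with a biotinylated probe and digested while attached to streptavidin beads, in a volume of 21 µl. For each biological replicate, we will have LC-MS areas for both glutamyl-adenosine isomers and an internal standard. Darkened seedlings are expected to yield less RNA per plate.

Each peak area arises from tRNA that is captured, cleaved among the beads, and recovered as soluble product. It can therefore depend on bead mass and RNA input as well as on charging. Compensating for scarce material with extra beads risks a false darkness effect. For *E. coli* phenylalanine tRNA with one magnetic bead product, twice the mass that covers the probe yields about 60% less signal, for unknown reasons. A standard added after bead removal leaves this uncorrected. Because the effect is not established for plant tRNA, we will select the mass before comparing treatments.

**Bead selection.** We will calculate from the supplier's rating the mass that just covers 500 pmol of probe. Replicate portions of one seedling RNA preparation will be processed at that mass and at double it.

**Capture.** Total RNA (250 µg) and probe (500 pmol) will be hybridized for one hour at 50°C in 500 µl of 2× SSC, pH 4.8, then cooled, captured, and washed.

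**Digestion.** Beads resuspended in 10 µl of the same buffer will receive 11 µl of RNase A (1.51 U/µl in 200 mM sodium acetate). Ten minutes at room temperature will be followed by a ten-minute quench with 2.2 µl of 50% trichloroacetic acid and ten minutes of centrifugation at 21,000 × g.

**Quantification.** Supernatant volume will be recorded because wash carryover varies, and a fixed aliquot will receive the standard. The outcome will be the summed 2′ and 3′ areas over the standard's area, multiplied by the ratio of supernatant to aliquot volume. Controls lacking RNase or using an unrelated probe must show no product.

**Final conditions.** If pilot signals are weak, we will grow more seedlings and try 500 µg of RNA, which raises the bacterial signal by roughly three quarters. Every light and dark sample will then be run at one common RNA input, on the bead mass that gave the higher normalized signal.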